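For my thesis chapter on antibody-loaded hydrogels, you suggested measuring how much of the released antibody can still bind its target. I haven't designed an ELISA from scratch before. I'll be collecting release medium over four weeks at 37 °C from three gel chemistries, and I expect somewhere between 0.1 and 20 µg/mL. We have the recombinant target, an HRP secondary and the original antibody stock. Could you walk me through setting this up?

Use an indirect ELISA, with target on the plate and your original antibody as the standard.

Coat high-binding plates overnight at 4 °C with 100 µL of target at 1 µg/mL in PBS. Wash three times with PBS containing 0.05% Tween 20, then block for an hour with 1% BSA. Add 100 µL of samples or standards for an hour, wash, and add secondary for another hour. Wash five times, develop with TMB for about 10 minutes, stop with acid and read at 450 nm.

Start with a pilot comparing 0.5, 1 and 2 µg/mL coating against 1:5,000 and 1:20,000 secondary. Aim for a maximum absorbance near 2 and blanks below 0.1.

On every plate, run eight duplicate threefold standards from 1 µg/mL, with a four-parameter fit. Test samples at 1:10, 1:100 and 1:1,000 in blocker with Tween, using dilutions in the curve's steep region. Spike antibody into medium from each blank gel, looking for 80 to 120% recovery, and dilute further if needed.

To get the fraction still binding, divide by total antibody from an anti-IgG sandwich ELISA using the same standard. Keep free antibody at 37 °C throughout to separate heat damage from gel effects. Collect into low-binding tubes, freeze single-use aliquots at −80 °C, and record the volumes replaced so you can calculate cumulative release.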